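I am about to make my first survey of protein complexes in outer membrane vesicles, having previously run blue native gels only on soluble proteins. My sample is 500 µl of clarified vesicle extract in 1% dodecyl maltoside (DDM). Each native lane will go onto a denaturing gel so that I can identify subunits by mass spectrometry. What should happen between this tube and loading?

Wash the extract on a 100 kDa ultrafilter with buffer containing 0.5% DDM before it meets the dye. Unlike your soluble samples, it carries a lot of dissolved membrane lipid. That is suspected of spreading proteins along the native lane, so that subunits no longer form recognisable columns of spots.

Keep 100 µl on ice as your control. To the other 400 µl, add 3.6 ml of cold native sample buffer with 0.5% DDM. Use a regenerated cellulose device to bring it down to 400 µl again, with short spins near 3,000 × g and gentle mixing between them. Do not substitute a smaller cutoff, as it would concentrate detergent micelles. You can wash half again using 0.1% DDM. Repeat your protein assay, and add Coomassie G-250 to one quarter of the DDM concentration as you load.

Experience with this is limited, so let equal loads of all three versions decide how much washing, if any, you need. Before cutting spots, check that washing has neither split complexes nor sent proteins of interest into the filtrate.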